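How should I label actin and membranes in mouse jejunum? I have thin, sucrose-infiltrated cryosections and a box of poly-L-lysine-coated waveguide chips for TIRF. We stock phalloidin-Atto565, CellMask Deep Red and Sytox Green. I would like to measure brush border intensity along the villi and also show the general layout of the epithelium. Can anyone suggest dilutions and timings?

Most people would put both stains on one section, but on these chips that combination leaves dense spots of actin label. They sit where excitation is strongest and can inflate your intensities. Phalloidin alone does not produce them, and the Atto647N conjugate is no escape.

Give each stain its own chip, using neighboring sections. Clear the sucrose-methylcellulose with three 10-minute PBS washes at 37 °C. Incubate one chip in 1:100 phalloidin and the other in 1:2,000 CellMask, both in PBS, for 15 minutes at room temperature. Wash twice for 5 minutes, add 1:500 Sytox Green for 10 minutes, wash twice more and mount. Never let the chips share liquid.

CellMask also binds the chip itself, so illuminate through the waveguide until the off-tissue glow stops falling before you record membranes.

Match the villi by their nuclei, which is adequate for tissue layout but not fine colocalization. The evidence for the spots is limited and qualitative, so check that your actin follows the brush border and that the bare waveguide is clear.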